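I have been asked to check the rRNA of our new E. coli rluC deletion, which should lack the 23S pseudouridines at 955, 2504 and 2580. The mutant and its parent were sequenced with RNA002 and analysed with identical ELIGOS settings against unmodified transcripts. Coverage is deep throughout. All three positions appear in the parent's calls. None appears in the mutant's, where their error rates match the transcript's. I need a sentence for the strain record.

I will compare the two lists and record all three pseudouridines as lost by nanopore analysis, consistent with deleting rluC. An absent call misleads when the site also goes uncalled in wild type, as m6A1618 usually does, or when reads are scarce. Here the parent shows every site in question under the same settings, and the well-covered mutant looks like unmodified RNA, so the ordinary reading stands. Labs differ in which sites they detect, so anyone repeating this should check their own parent's calls. Ours will go in the record.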